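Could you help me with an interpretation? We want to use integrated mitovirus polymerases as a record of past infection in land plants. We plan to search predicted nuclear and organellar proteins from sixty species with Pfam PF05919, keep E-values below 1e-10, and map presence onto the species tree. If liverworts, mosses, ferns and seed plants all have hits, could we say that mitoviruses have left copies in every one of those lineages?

Each mark on your tree would take its identity from the name of a profile. Yet a profile measures resemblance to the sequences used to build it. When those include two related families, it learns to accept both, and a small E-value cannot say which one it has found.

The alignment behind PF05919, like that behind PF00680, has included reverse transcriptase (RT) relatives alongside viral RNA-dependent RNA polymerases (RdRps). Among them are maturases and group II intron proteins, which plants carry as a matter of course. You could therefore get hits in every lineage without any viral copies, and end up presenting the distribution of splicing proteins as a history of infection.

So even strong matches would not establish viral origin, and a tighter cutoff can't be trusted to help. Make a tree of your release's source alignment, and identify its groups from members of known function. If both RdRps and RTs occur, build a profile from each. Score every plant hit against both, and keep those with the higher bit score against RdRp, leaving near ties unresolved. If the alignment is clean, skip the split but still compare against RTs. Then mark a lineage as positive only where a survivor has two further kinds of support, such as a PalmScan RdRp core and a structural match, and lies within plant flanking DNA.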